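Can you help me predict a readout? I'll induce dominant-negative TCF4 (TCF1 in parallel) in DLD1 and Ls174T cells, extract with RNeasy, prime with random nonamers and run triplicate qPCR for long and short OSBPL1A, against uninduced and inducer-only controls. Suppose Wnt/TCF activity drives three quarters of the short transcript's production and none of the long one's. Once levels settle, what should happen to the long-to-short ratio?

At steady state, each transcript's abundance equals its production rate divided by its decay constant. Removing the Wnt-dependent three quarters of short-transcript production leaves one quarter, while long-transcript production is unchanged. Provided decay rates stay the same, the half-lives determine how quickly the new ratio is reached but not its fold change.

One concern is that an overexpressed dominant-negative factor could shift the ratio through effects unrelated to Wnt blockade, which inducer-only controls would not reveal. To erase the predicted change, however, such an effect would have to favour the short isoform about fourfold. General effects on transcription or RNA recovery largely cancel in a ratio from the same sample, and nothing given suggests a large isoform-selective side effect. Agreement between TCF4 and TCF1 in both lines would add reassurance, although the two proteins recognize similar sites.

Incomplete blockade is a more likely source of a modest shortfall. Suppressing 90% of the TCF-dependent production would leave the short transcript at 32.5% of baseline, giving about a threefold rise in the ratio. These inducible constructs generally suppress TCF output strongly, and an established target such as AXIN2 would show how complete the block is.

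The short assay must also recognize sequence unique to that isoform, such as its alternative first exon, because an amplicon in shared exons would count both transcripts and compress the change. This is ordinary isoform-specific primer design, and there is no reason to assume it has been missed. Random nonamers suit the measurement because they cover the distinguishing 5′ regions.

The long-to-short ratio should therefore rise about fourfold relative to uninduced and inducer-only controls, or somewhat less if blockade is incomplete. The short transcript should fall to about 25%, appearing roughly two cycles later after normalization, while the long transcript stays level. The same expectation applies to either construct in both lines.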